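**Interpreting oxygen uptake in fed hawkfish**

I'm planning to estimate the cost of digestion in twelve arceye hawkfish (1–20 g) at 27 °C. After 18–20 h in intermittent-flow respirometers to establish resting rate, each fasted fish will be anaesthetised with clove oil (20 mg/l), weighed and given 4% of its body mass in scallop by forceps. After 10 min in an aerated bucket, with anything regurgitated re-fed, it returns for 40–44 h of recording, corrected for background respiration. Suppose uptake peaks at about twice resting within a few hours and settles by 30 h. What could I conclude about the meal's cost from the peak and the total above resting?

Your resting rate comes from a fish left undisturbed overnight, whereas your fed rate comes from one that has just been netted, anaesthetised, weighed, force-fed and moved twice. With no sham feeding, everything that treatment does to oxygen uptake gets counted as digestion.

That is large enough to matter. Handling and recovery from anaesthesia can by themselves push a small fish to around twice its resting rate, and the rise commonly takes a few hours to fade. Clove oil may blunt the struggle, but ten minutes in a bucket will not clear the response, and returning to the chamber disturbs the fish again. The handling response therefore overlaps your peak in both size and timing. The true digestive peak could be lower and later.

The total is less vulnerable. As a rough illustration, a triangular response that reaches twice resting and ends at 30 h contains an excess equal to 15 hours of resting metabolism. A handling response that starts at twice resting and fades steadily over three to six hours contributes 1.5–3 hours, or about 10–20% of that. Fish that need re-feeding could contribute more.

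You could conclude that the prolonged elevation is mostly digestion and that the total is a probable overestimate of the meal's cost. You could not claim that digestion doubles oxygen uptake, or that it peaks within a few hours.

Give each fish a sham trial with the same fasting, clove oil, weighing, forceps insertion and bucket recovery, but no food. Balance the order, start both trials at the same time of day, and subtract the sham trace from the fed trace before calculating the peak and total. Simply discarding the first few hours would also remove real digestion, which starts quickly at 27 °C.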